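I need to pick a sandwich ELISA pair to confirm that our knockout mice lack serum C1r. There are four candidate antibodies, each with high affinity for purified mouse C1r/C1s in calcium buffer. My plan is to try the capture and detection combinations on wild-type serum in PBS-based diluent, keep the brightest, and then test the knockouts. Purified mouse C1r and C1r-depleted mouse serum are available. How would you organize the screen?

Screen every combination both with and without 5 mM EDTA, and discard none on the strength of untreated serum alone. A pair of nanobodies against human C1r has binding credentials much like yours, yet detects the protein in serum only with EDTA. The favored interpretation is that C1r is shielded inside calcium-dependent C1, although your screen would be the same if EDTA were relieving some other interference. Whether your mouse reagents follow suit is something the plate will tell you.

The stakes are twofold. You could reject your best pair, and an assay that misses wild-type C1r would give a blank in the knockouts whether or not they still made the protein.

1. Split a batch of diluent and bring one half to 5 mM EDTA.

2. In each half, prepare pooled wild-type serum and depleted serum. Begin at 1:100, a dilution borrowed from the human assay that you may have to adjust. Use depleted serum as the negative at this stage, since the knockouts are what you are trying to verify.

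3. Prepare purified mouse C1r in both halves, at a level on the rising part of the response curve.

4. For each pair, load those six preparations in duplicate on the same plate, with blanks.

5. Assign EDTA to a pair if it increases the wild-type signal, leaves depleted serum near blank and preserves detection of purified C1r. Otherwise, evaluate that pair in plain diluent, and consider other faults, such as overlapping epitopes, if it is weak.

6. Compare pairs by how well they separate wild-type from depleted serum in their assigned buffers. Check spike recovery and consistency across dilutions before putting a number on any residual C1r.

Choose the pair with the clearest separation, and run the knockouts beside wild-type littermates in its buffer. Report loss of detectable C1r only when the littermates are clearly positive and the knockouts match the depleted control.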